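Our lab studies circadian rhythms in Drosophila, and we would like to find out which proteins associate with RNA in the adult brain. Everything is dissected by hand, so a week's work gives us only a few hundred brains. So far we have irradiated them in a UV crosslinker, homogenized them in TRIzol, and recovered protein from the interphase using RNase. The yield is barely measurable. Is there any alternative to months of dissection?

Pilot a gentler chemical fixation before dissecting more. Incubate fresh brains in PBS with 0.1% formaldehyde for 10 minutes at room temperature, and stop with 125 mM glycine for 5 minutes. In cultured human cells, this captures much more protein than UV, which seems to attach only a minority of binders. That does not establish yield or purity in fly tissue. Compare equal portions with UV, unfixed and RNase-free controls, looking for a known fly hnRNP that needs RNase and for no histone H3 or actin. If it passes, use it for discovery and check direct contact by UV.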